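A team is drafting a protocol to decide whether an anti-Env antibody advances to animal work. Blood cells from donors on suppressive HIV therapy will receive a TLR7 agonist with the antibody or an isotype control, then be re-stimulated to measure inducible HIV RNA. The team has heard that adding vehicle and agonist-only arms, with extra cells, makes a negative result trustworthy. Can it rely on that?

How do the readings arise? They are second responses from previously stimulated cells. Indolactam pretreatment alone lowers such responses in some donors, and a TLR7 agonist might too.

What do the additions achieve? Without those arms, a fallen baseline goes unnoticed. They reveal it but restore no signal, and extra cells are not guaranteed to restore enough.

What should the protocol require? Run all four arms per donor. Treat nulls as inconclusive when the isotype signal cannot resolve the expected reduction. Otherwise, base advancement on antibody versus isotype, the added effect on inducible RNA under this regimen.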